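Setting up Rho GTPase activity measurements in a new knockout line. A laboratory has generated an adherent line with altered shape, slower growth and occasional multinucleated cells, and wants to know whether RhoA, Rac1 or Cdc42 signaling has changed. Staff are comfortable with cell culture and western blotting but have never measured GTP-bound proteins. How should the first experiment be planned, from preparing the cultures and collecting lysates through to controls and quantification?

Start with effector pull-downs, which suit a lab that already blots: GST-rhotekin-RBD for RhoA and GST-PAK-PBD for Rac1 and Cdc42. Pilot RhoA first, since multinucleation suggests a cytokinesis defect.

1. Compare parental cells with the knockout and ideally a rescue or second clone. Seed one 10 cm dish per pull-down, adjusting for growth so all reach about 70% confluence together in normal medium.
2. Rinse with ice-cold TBS and scrape into 0.5 mL of cold kit lysis buffer containing magnesium and protease inhibitors. Clarify for two minutes and snap-freeze within ten, since GTP hydrolysis is the usual cause of failure. Reserve some for protein measurement and inputs.
3. Load spare lysate with GTPγS or GDP as positive and negative controls. These must differ clearly before anything else is interpreted.
4. Incubate equal protein, around 500 µg, with beads for 45 to 60 minutes at 4 °C, then wash quickly.
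5. Blot beside 2 to 5% input on a 12% gel. Quantify unsaturated bands as active over total GTPase across three independent experiments, and report totals too.

With a division defect, RhoA may change in just one phase, which unsynchronized lysates can hide. Once the assay works, add G1/S (double thymidine) and G2 (RO-3306, about 9 µM for 16 to 20 hours) dishes for each line. Lyse before release, since mitotic timing may differ, and confirm enrichment by DNA content and cyclin blots. Arrest itself can alter signaling.

G-LISA is better when cells are scarce or samples numerous. If activity is unchanged throughout, test acute responses with serum starvation followed by LPA for RhoA or EGF for Rac1 and Cdc42. Bulk assays can miss a defect confined to the cleavage furrow, which calls for imaging with a biosensor.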